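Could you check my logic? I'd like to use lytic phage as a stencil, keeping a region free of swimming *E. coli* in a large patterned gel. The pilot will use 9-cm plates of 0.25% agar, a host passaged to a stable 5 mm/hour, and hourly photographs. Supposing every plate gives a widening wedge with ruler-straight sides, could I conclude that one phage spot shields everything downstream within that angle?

Fast mutants warping the outline are the obvious worry, but passaging to a stable speed has dealt with that.

My hesitation is that you would be extending a short stretch of boundary made by cells that generate their own directions. A population that eats its attractant moves toward wherever most remains. Remove part of that population, and the leftovers pull the survivors sideways, slowly enough that their path looks straight at first.

Your protected region is precisely where attractant goes uneaten. The pilot would establish early clearing, but a pattern designed from it would probably be overrun at the far end.

Straight sides can be a passing stage. At your speed, expect the flanks to bend inward after about a day and meet roughly 15 cm out, beyond the rim of your dish. Only a slim infection then accompanies the front, leaving a thin trail. Run the pilot on a 24-cm plate under mineral oil, with cells near one corner and phage 2 cm ahead. Photograph for 48 hours, subtract consecutive frames to locate the front, and design your stencil from the full outline, including the point where it closes.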